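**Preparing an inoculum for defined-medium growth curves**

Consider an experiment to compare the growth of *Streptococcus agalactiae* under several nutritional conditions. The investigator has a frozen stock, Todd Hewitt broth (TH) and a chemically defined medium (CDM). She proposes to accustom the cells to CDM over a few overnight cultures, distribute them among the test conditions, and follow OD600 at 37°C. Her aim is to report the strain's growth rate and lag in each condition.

Preculture can alter the genotype of the population being studied. In glucose and pyruvate CDM with 0.5 mM potassium, wild-type NEM316 becomes enriched within three cultures for mutations in *fabT*, which encodes the repressor of fatty acid synthesis. The same number of TH passages does not show this effect. The mutants can appear to grow normally, so inspecting curves is insufficient. How far the selection extends to other strains and recipes remains open, and each system should be checked.

Set up three CDM and three TH cultures. Sanger-sequence *fabT* from the stock and from every culture after the first and third passages. Extract DNA from the whole population, as an isolated colony can conceal a mixture. Substitutions produce double peaks, and frameshifts produce overlapping sequence downstream. With mutant and wild-type peak heights m and w, the mutant fraction is approximately m/(m + w), detectable down to roughly 15–20%.

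When all traces are clean, CDM preculture of that duration is reasonable. When the stock or TH contains mutants, restart from a verified colony. When only CDM does, the first remedy to try is to minimize growth in it:

1. Start separate TH overnights from three colonies.
2. Subculture in TH to an OD600 of about 0.4, retaining a pellet from each as a reference.
3. Wash twice with CDM, leaving out sugar if sugars are being compared.
4. Inoculate the assay at about 0.05 and allow adjustment to occur there. Obtain the rate from the linear region of log OD, and give lag separately.
5. Add up log2(final OD/starting OD) for all CDM stages. A rise from 0.05 to 0.8 represents four generations.
6. Sequence the final populations and compare them with the references.

For a mutant that cannot grow in TH, passage the wild type beside it in CDM and sequence both genomes, so that changes selected by the medium are not credited to the mutation under study. Where sequencing is unavailable and the strain grows in TH, preculture in TH and transfer to CDM at the last possible step.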